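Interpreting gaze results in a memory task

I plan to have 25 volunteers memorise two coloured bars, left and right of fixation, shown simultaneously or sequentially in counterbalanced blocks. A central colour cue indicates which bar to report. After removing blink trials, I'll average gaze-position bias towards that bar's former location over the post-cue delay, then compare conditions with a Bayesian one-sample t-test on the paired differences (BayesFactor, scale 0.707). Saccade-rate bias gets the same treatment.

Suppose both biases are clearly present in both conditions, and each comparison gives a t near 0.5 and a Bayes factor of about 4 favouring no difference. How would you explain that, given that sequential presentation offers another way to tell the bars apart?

Your explanation depends on whether temporal order must replace location as a way of organising memory, or can simply accompany it. The sequential bars still occupy different places, and your cue names a colour, so order offers no obvious shortcut. Two bars are also within the usual capacity of roughly three or four items, leaving little pressure to discard location.

One concern is that gaze bias could saturate and conceal a difference. However, such biases are typically around a tenth of a degree, against bar eccentricities of several degrees, and reflect a modest directional imbalance among roughly one or two small saccades per second. Neither amplitude nor direction is likely to be near a ceiling.

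Averaging could also hide a timing difference. The saccade bias usually falls roughly 200 to 600 ms after the cue, so a 50 ms lag would barely alter a mean over a second or more. That limits claims about speed, but a substantial loss of spatial coding should still shrink the bias. Clear effects in both conditions also mean that you are not comparing two floors.

Finally, a smaller reduction could escape detection. With 25 people, a t of 0.5 gives a standardised paired difference of 0.1, with a 95% interval of roughly −0.3 to 0.5. A Bayes factor near 4 fits those numbers and is moderate evidence for no difference. The two measures largely reflect the same eye movements, so their Bayes factors should not be multiplied.

I would conclude that people keep using location to select memories even when order is also available, with moderate evidence that they do so to a similar extent. Colour probably retrieves an object that remains bound to its place, and attending to that place nudges gaze. Order may well be encoded too, but it need not come at the expense of space.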